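# Ranking species when some ED scores are imputed

When you rank species from a published evolutionary distinctiveness (ED) table, some scores may have been imputed for species missing from the phylogeny. In turtles and crocodilians, scores from incomplete trees resemble those from nearly fully sequenced trees, while many imputed scores are higher than their recalculated values. Treating both kinds as equivalent can wrongly win or lose a species its place.

## Why

Imputed scores can run high or low because methods have different biases. For species randomly removed from amphibian, mammal and squamate trees, genus or family means run about 40% high, sharing relatives' ED (earlier mammal EDGE lists) runs about 30–50% low, and a hybrid (2018 tetrapod lists) averages within 1%, though individual scores still err.

Results differ between labs, so check your own clade. That same hybrid gives the high turtle scores. Imputation is a likely but not established reason, as the newer trees also differ in sampling, dating and possibly taxonomy. Comparing those species' imputed and calculated scores on one tree would settle it.

## What to do

1. Separate imputed from tree-derived scores and identify the imputation method. Check imputed species even well below your cutoff.
2. Recalculate on taxonomically complete dated trees built from the best-sampled phylogeny. One option for placing unsequenced species is PASTIS with MrBayes, though those placements remain estimates.
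3. Rank by median fair-proportion ED across trees. ED = Σ(L/n), summed from root to tip, where L is branch length and n is the number of descendant species.
4. Compare old and new scores for each group, especially for species now sequenced. If only imputed scores shift, reassess those species. If tree-derived scores also shift, examine dating, sampling and taxonomy.

If you cannot recalculate, seek independent evidence to promote or exclude imputed species. A reliably dated split from the closest living relative that is older than the cutoff ED admits a species, because ED is at least its terminal branch length. A young split alone cannot exclude one. List undecided species as unresolved.

## Limits

Don't assume that the turtle pattern carries over to other clades or much sparser trees, or that accuracy for randomly removed species holds for those really missing.

Ranking all scores alike is right when every species is placed from its own data on one complete dated tree. A mixed table will also do when no imputed species could plausibly cross your cutoff in either direction. Otherwise, recalculate or find independent evidence before an imputed score decides a species' place.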